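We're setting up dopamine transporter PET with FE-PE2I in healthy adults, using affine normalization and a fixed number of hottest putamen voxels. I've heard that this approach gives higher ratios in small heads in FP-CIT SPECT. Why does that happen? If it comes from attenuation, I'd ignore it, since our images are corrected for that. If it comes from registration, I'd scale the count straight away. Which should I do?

The cause isn't settled. Registration may leave the striatum oversized in small heads, but attenuation, scatter or sex differences could contribute, so test before taking either course. Compute DET, the absolute native-to-template affine determinant in millimeters. Regress your ratios on DET, age and sex, first with your fixed count and then with that count multiplied by DET^0.6. Keep the fixed count if it shows no slope or scaling overshoots. If most of the slope remains, subtract the fitted slope × (DET − mean DET) from the fixed-count ratios. If a positive slope shrinks and the spread narrows, scale the count.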